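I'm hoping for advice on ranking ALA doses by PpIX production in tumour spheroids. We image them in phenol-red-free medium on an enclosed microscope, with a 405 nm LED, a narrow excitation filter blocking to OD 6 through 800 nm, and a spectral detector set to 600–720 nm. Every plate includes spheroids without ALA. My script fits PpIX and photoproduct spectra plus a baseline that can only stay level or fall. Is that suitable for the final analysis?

Yes, keep your script. A falling baseline becomes a poor assumption when blue light is filtered out of a white lamp and enough red escapes to outweigh autofluorescence. Then the fit needs a slope of either sign. Your violet LED emits very little red, and its filter blocks the whole detection window, so that source of upward slope is absent.

1. Look at the spheroids without ALA to confirm that their background falls and the fit leaves no systematic residuals.

2. Fit every pixel with your current baseline, keeping PpIX and photoproduct amplitudes nonnegative.

3. Obtain the standard error of the PpIX amplitude from the fit, and mark detection where the amplitude exceeds roughly 3.9 times that error.

4. Average amplitudes over each whole spheroid, including dim pixels, and compare doses across independent cultures against their untreated controls.

Hold exposure and illumination history constant, because PpIX bleaches. Compare spheroids of similar size, and describe the result as relative fluorescence unless you have calibrated it to concentration.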